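A biochemist studying the protein LC3B would naturally assume that its fast gel band is the form attached to lipid. But purified reactions also make a soluble intermediate that runs there, so a reaction that attaches nothing can look productive.

Or take the enzyme SOD1, given a green fluorescent tag. On an activity gel it overlaps the mouse cell's own enzyme, which probably flatters feeble variants most. In each case, something else occupies the expected spot and can cover up a failure.

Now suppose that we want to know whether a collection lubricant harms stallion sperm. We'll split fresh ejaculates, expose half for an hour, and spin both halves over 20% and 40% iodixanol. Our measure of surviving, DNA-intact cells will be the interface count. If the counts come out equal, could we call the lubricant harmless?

Again we're letting position vouch for condition, and here the extra occupants are injured sperm. Dead and DNA-fragmented stallion sperm still float on 40%. They would prop up our count as the host enzyme props up a weak variant, and we could approve a damaging product.

So treat 40% as nothing more than a cushion. The informative boundary is near 30%, or 1.163 g/ml. Mix each extended sample equally with 60% stock, and layer it between 40% and 20%, using 2 ml of each. Spin for 20 minutes at 1,000 × g. Since lubricant injury might not shift density promptly, test viability and fragmentation in all bands, and then compare the intact cells recovered at the 20%/30% interface.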